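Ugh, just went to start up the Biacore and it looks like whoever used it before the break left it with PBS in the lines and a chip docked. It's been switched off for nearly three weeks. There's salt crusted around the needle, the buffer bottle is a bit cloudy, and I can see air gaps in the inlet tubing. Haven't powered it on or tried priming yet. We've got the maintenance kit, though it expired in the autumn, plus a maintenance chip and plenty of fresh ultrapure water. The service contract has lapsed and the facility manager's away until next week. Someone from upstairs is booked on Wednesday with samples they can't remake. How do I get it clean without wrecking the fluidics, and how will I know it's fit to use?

It will probably recover, but start today and don't prime from that cloudy bottle. With the power off, replace it with a clean bottle of filtered, degassed water, rinse the inlet tubing ends and empty the waste. Dissolve the needle crust with a wet lint-free wipe, without pushing sideways.

Power on, undock the old chip through the software and dock the maintenance chip. Prime three times with water, watching for the air to clear and liquid to reach the waste. If nothing moves, a pump strains or anything leaks, stop, because pumping against a salt plug can damage the fluidics. Check the inlet fittings, then call Cytiva, who offer paid support without a contract.

Once it flows, run Desorb and Sanitize as your model's handbook directs, at 20 °C or above so the SDS stays dissolved. The recently expired desorb solutions should be fine if clear at room temperature, but hypochlorite decays, so use fresh at the specified concentration. Finish the rinses and leave it on standby in water overnight.

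Next day, run System Check with the specified buffer, chip and test solution. Then equilibrate a fresh chip and run ten buffer injections, followed by a familiar binding pair. It's fit to use if the check passes, the blanks overlay without spikes, drift settles below roughly 1 RU per minute and binding matches earlier results. Spikes suggest air, so degas and prime again. Drift calls for more rinsing or another clean, while consistently delayed injections suggest a blockage. If only the test solution responses are off, borrow a fresh bottle.

Message the manager and Wednesday's user now, and keep those samples in storage until it passes. If it still fails after a second clean, postpone or find them another instrument.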